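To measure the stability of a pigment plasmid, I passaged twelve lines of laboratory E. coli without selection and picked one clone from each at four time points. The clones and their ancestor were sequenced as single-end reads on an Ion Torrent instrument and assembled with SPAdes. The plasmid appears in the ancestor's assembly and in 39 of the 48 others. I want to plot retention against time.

Follow the plasmid from cell to file. To appear in a contig, it must be in the clone, enter the library and survive assembly. Your curve concerns the first condition, but a contig search requires all three. Whichever instrument supplied the reads, SPAdes simplifies its graph and can remove a whole plasmid, leaving no node to find. Recovery in the ancestor guarantees nothing for its descendants.

Eliminate the third condition by scoring the nine negatives from their reads. Combine each clone's assembly with the plasmid reference and map its trimmed reads. Then calculate:

Breadth = covered plasmid bases / plasmid length.

Relative depth = median plasmid depth / median chromosomal depth.

A retained plasmid should give breadth near one and carrier-like depth. How often assembly loses plasmids on this platform is uncertain, and cutoffs need calibrating, so run the ancestor and plasmid-free host alongside. Try plasmidSPAdes on clones that map positive, and test faint or partial signals by PCR on the original extract.

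Plot the corrected calls, labeling the remaining well-sequenced negatives "not detected in the reads", since preparation can also lose plasmids.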